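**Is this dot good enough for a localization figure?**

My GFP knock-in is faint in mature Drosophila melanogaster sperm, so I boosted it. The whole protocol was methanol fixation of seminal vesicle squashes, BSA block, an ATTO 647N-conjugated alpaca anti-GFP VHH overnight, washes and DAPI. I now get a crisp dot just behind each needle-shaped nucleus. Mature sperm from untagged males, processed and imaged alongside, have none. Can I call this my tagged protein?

**Best answer**

Yes, that is the reasonable interpretation, and you can keep your protocol.

The known false positive at that site comes from whole IgG. If you had used an unlabeled anti-GFP followed by a goat or donkey secondary, the secondary could easily have drawn the dot by itself, as most of them do in mature fly sperm. But your only binding reagent is a dye-coupled VHH, so there is no whole IgG anywhere in the staining.

Only a few nanobody conjugates have been checked on these cells, which makes it sensible to verify each new one. Your untagged males already do that job. They supply the same mature stage, exposed to the same reagent, with the target missing, and the site stays dark.

For the figure, put tagged and untagged sperm side by side with identical contrast, add a scale bar, and say how often you see the dot across independent preparations. Describe it as the GFP fusion concentrating at the nuclear base, where the centriole lies.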